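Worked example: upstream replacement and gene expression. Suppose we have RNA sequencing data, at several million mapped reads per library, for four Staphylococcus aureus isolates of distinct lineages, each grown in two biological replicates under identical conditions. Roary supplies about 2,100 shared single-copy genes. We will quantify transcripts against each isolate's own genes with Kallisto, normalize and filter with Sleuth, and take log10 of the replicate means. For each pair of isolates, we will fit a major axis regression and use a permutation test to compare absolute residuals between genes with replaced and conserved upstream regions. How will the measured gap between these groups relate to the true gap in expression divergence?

Major axis regression captures the overall relationship between two isolates, so each residual combines a gene's true expression divergence with culture variation and counting error. Several million reads across about 2,100 genes give typical genes hundreds of reads or more. Filtering removes the noisiest, and averaging replicates reduces the remaining scatter.

Could that scatter produce the gap? It would have to be substantially greater for genes with replaced upstream regions, but both groups come from the same cultures and libraries. Shared noise raises both groups' absolute residuals, lifting the smaller ones slightly more. As a rough illustration, true residual standard deviations of 0.15 and 0.25 log10 units, combined with noise of 0.07, become about 0.166 and 0.260. The gap shrinks by only about 6%.

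The measured gap should therefore follow the true gap in direction and approximate size, with a modest underestimate. If replaced genes really diverge more, they will show larger absolute residuals, and the permutation test will assess that excess against the background scatter both groups share.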